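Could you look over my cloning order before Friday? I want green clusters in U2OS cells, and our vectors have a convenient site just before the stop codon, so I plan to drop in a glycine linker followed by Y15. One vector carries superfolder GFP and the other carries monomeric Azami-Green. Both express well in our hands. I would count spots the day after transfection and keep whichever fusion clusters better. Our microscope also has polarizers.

Change the order first, because Y15 may assemble weakly with nothing after it. Use start, Y15, glycine linker, protein, stop. If you need that convenient site, insert linker, Y15, HA instead. The rule has little testing behind it, so run both designs beside your original at similar expression.

Then measure anisotropy against each untagged protein before discarding anything. Spots seem to depend on cargo self-association, which superfolder GFP weakly provides. Monomeric Azami-Green could cluster just as well and still look smooth, with only its lowered anisotropy to tell you.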